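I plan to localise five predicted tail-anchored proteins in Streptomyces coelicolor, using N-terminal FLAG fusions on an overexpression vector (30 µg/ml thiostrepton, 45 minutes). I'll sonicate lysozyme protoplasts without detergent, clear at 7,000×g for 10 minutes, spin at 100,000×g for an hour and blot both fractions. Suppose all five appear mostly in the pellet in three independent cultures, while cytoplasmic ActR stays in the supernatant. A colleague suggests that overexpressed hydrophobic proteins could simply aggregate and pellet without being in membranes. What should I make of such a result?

Let's draw what ends up in each tube. The 7,000×g spin removes unbroken cells and large, dense particles, including typical inclusion bodies of roughly a few tenths of a micrometre and upwards. The 100,000×g spin then collects membrane vesicles, ribosomes and any smaller aggregates. ActR staying in the supernatant tells us we aren't simply trapping cytoplasm, although it says nothing about how a hydrophobic protein behaves.

So your colleague's mechanism is possible, and we should ask how much work it has to do. Most of each of five different proteins would need to form aggregates small enough to escape the first spin but large enough to pellet in the second, in every culture. Sonication could break up some aggregates, but we have induced for only 45 minutes, used a small tag, and expressed the proteins in their own host, with their usual membranes and insertion machinery. Some aggregation would be unsurprising, but its dominating all five is less likely than hydrophobic tails associating with membranes. Blotting the 7,000×g pellet would show whether we had discarded a large insoluble pool.

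We also need to separate association from insertion. A protein bound to the membrane surface would pellet too, and sonication mixes up vesicle orientation. That limits what we can say about anchoring and topology, but it does not undermine membrane association.

We should therefore read the result as good evidence that all five are membrane-associated under these expression conditions, consistent with the predictions. To answer your colleague directly, we can load the pellet beneath a density gradient, where membrane-bound protein should float with the vesicles and aggregates should stay low. I would expect it to float. Before calling the proteins integral and tail-anchored, we would add carbonate extraction and show that deleting the tail makes them soluble.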